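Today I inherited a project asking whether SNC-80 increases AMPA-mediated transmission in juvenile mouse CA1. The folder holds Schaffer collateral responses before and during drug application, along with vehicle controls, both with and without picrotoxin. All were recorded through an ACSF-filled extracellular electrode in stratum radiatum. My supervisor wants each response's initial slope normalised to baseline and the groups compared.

I would worry if these cells had been patched. Whole-cell pipettes can wash out polyamines, inflating AMPA currents and removing the block that δ agonists apparently relieve, which is why such experiments need 100 µM internal spermine. But this electrode sat outside the cells, so their polyamines stayed put.

I will normalise the slopes and compare drug with vehicle as requested. An increase that vanishes in picrotoxin would suggest disinhibition. Reports of direct opioid enhancement conflict, especially for µ agonists, so I will let that comparison decide for our slices.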